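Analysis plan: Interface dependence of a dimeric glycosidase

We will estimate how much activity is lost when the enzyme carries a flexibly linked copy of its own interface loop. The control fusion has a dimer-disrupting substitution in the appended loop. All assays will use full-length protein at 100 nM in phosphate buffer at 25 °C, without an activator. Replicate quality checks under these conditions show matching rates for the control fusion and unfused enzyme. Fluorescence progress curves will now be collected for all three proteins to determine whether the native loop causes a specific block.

The point-mutant fusion will serve as the negative control. A tethered mutant motif can remain inhibitory when its high local concentration compensates for weakened binding to the intact interface, which makes a scramble the safer untested choice. Here, however, the mutant fusion already matches unfused enzyme in the very form and conditions to be used. It is inert for this purpose, and no replacement is needed.

1. We will confirm the concentration and integrity of each preparation, so that differences in rate cannot be attributed to unequal loading or degradation.

2. Each plate will contain all three proteins, enzyme-free blanks and a product standard curve. Well positions will be randomized to limit positional bias.

3. We will subtract the blank, convert fluorescence to product concentration, and fit the early linear portion of every curve. Technical replicates will be averaged, with independent protein preparations as the units of analysis.

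4. Fractional inhibition will be calculated as 1 − (native-loop fusion rate / control fusion rate) for each matched set of preparations. We will report its mean and 95% confidence interval, and display the unfused rates alongside.

5. We will interpret the block as specific if the native-loop fusion is clearly slower than both reference proteins. The two fusions share a linker and differ at just one residue, so a general penalty for carrying an extension would not explain that outcome.

6. Conclusions will be restricted to the stated conditions. Any later work with another enzyme form, an activator or a different buffer will begin with a fresh comparison of control and unfused protein, since a change that strengthens dimerization could also strengthen binding of the appended loop.

The report will describe specific inhibition as evidence that this surface matters for activity. Any claim about the fusion's oligomeric state will require a direct measurement.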